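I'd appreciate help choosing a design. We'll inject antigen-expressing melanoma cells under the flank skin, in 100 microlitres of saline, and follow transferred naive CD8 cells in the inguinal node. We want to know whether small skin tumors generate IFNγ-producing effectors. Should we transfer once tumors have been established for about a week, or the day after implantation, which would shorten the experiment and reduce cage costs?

Consider what else is happening when your observation begins. Creating a model can briefly supply signals that the mature model lacks, so an immediate measurement may mostly describe your handling.

For you, that means a needle wound and a deposit of cells, some of them dying. These could activate antigen-presenting cells and lead you to credit a small tumor with priming that it cannot sustain.

The reason for suspicion comes from melanoma seeded in the lung. There, small established nodules can deliver enough antigen to activate naive CD8 cells in tumor-free nodes, but few of those cells acquire IFNγ. The failure needs neither nodal invasion nor progressive growth, and the strong day 1 response is probably an injection artifact. Results differ among laboratories, and skin may behave differently, so you will have to check.

Take the established tumors as your main group, with a small day 1 positive control and unchallenged mice. For each, measure CD69 at 24 hours and, in separate animals, IFNγ five days after transfer, following five hours of peptide restimulation. If CD69 is comparable but IFNγ is strong only after the immediate transfer, report the established group as your estimate of tumor priming.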